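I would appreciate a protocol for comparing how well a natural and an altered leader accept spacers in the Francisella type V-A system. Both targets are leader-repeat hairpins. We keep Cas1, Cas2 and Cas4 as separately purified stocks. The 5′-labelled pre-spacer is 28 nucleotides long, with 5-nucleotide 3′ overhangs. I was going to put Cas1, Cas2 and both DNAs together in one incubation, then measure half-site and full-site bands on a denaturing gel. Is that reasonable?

Yes, a single incubation suits this experiment. Order of addition becomes a problem when long overhangs must be cut back by separately purified Cas4, because Cas1 can inhibit that cleavage. Your pre-spacer is already within the preferred range of 27–29 nucleotides with overhangs of 4–6. There is nothing to trim, so Cas1 and Cas2 can use it directly. Leave Cas4 in the freezer, since pretreatment could only put those good ends at risk.

1. Make up 20 mM HEPES at pH 7.5 with 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.
2. Anneal the pre-spacer and fold each hairpin. Check that the labelled DNA is intact, because overhangs shorter than 3 nucleotides fail to give full-site integration.
3. Combine about 10 nM pre-spacer, 1 µM Cas1, 5–10 µM Cas2 and 150 nM of one hairpin in each tube. Keep Cas2 in excess to favour full-site insertion, and use exactly the same amount for both leaders.
4. Incubate at 30 °C for 30 minutes. Take some earlier samples too, because a shared plateau could hide a difference in rate.
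5. Quench with EDTA and digest the proteins with proteinase K.
6. Run both sets on the same denaturing polyacrylamide gel with size markers. The hairpin allows you to tell half-site from full-site products by length.
7. Express each product as a fraction of the total label in its lane, using an unsaturated image, and repeat with independently assembled reactions.

Include a tube without Cas1 and another without target to identify bands unrelated to integration. The natural leader serves as your positive control. If it works and the altered leader repeatedly gives less product, you can attribute the difference to the leader change under these conditions. Sequence the junctions if you also want to report the exact insertion site or orientation.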